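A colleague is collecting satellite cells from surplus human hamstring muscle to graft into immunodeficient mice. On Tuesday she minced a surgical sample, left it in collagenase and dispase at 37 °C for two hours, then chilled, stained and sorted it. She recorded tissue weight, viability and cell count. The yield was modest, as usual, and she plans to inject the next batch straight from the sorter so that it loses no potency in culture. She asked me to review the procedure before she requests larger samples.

Cut the digestion to about 40 minutes and block p38 and JNK from the moment the tissue is collected. Digestion itself switches on these stress kinases, pushing stem cells towards premature activation and death. Her cells have therefore changed well before they reach ice, and skipping culture cannot undo that.

Full strength means 10 µM SB202190 for p38 plus 2.5 µM SP600125 for JNK, added that day from DMSO stocks. She needs both, since either alone protects less well.

1. Collect the sample in HBSS with 0.2% BSA, antibiotics and one-tenth-strength inhibitors.
2. Mince in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂, with full-strength inhibitors.
3. Incubate at 37 °C, shaking gently every 10 minutes.
4. At 20 minutes, let the pieces settle and move the liquid into ice-cold HBSS/BSA with full-strength inhibitors. Digest the pieces in fresh solution for 20 minutes more.
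5. Combine, filter at 40 µm and centrifuge at 300 × g for 10 minutes.
6. Lyse red cells for 10 minutes at full inhibitor strength, and wash at one-tenth.
7. Stain on ice for 45 minutes and sort, keeping full strength in the staining, sorting and collection buffers. Take live, lineage-negative cells positive for CD29, CD56 and α7-integrin. Unlike their mouse counterparts, they are CD34-negative.

She should not budget on a particular gain. The human evidence is thin and does not separate the drugs from the shorter digestion, while the support for better grafts comes from limited mouse work. She can check by splitting a sample between inhibitors and DMSO alone, looking for weaker phospho-HSP27 and phospho-c-JUN staining after digestion and more live cells per gram. If too few cells come free, a time course will identify the shortest digestion that suffices.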